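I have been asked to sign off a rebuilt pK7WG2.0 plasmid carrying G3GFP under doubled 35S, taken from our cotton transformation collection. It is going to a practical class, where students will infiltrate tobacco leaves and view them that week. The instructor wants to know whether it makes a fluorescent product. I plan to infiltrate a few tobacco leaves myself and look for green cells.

Seeing G3GFP on a plasmid from the cotton collection makes me pause, because it looks good in tobacco and cotton callus yet becomes pale in four-month cotton embryos. If someone needed this signal to persist through cotton regeneration, I would send sfGFP or Clover and suggest keeping several independent lines.

But this plasmid will be used for a few days in tobacco leaves, and the only question is whether it produces something fluorescent. No cotton embryo comes into it. A transient assay answers that question directly, in the very tissue the class will use. Months of stable culture would add nothing, and neither would swapping the reporter.

I will infiltrate the construct and an empty-vector control into separate patches, wait two or three days, and view both with the same settings. If the construct gives clear green fluorescence above the control, I will sign it off and send it to the instructor.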